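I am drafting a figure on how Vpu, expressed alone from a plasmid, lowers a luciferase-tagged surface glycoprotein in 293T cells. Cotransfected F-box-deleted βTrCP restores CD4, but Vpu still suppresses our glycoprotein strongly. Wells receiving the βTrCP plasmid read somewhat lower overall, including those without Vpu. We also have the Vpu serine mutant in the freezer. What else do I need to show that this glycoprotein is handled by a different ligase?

The lower signal without Vpu shows that your construct affects the assay by itself. Calculate signal without Vpu divided by signal with Vpu separately for each condition. Even an unchanged ratio cannot exclude βTrCP, however. This construct can restore CD4 and miss another dependent target however much you transfect. Why, and how often, remains unclear.

Make a CRISPR knockout of both βTrCP1 and βTrCP2, sequencing all alleles because 293T cells may carry three or more. Then stably return each paralog individually. Be sure to include βTrCP2, which Vpu mainly uses to degrade CD4 and tetherin. A requirement shows up as a ratio that sinks toward one and rebounds with add-back.

Run the serine mutant beside wild-type Vpu in all these lines. Their gap should close in the knockout and reopen on restoration. If it persists, the mutant may also have lost AP-1/AP-2 binding, so check whether direct clathrin linkage closes it.

Pursue another ligase only if the verified knockout rescues CD4 while your glycoprotein remains suppressed.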